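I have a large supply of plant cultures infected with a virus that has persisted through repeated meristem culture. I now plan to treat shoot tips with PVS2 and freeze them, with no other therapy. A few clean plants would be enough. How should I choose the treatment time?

People usually choose the time giving the best regrowth, but that probably preserves infected cells too. Go far beyond it. Freeze tips after progressively longer exposures, find where only about 3–5% produce organized shoots, and treat a few hundred there. Shortening the time also lowers regrowth, yet is unlikely to clear a stubborn virus. Expect moderate overexposure, or long exposure without freezing, to fail as well. The target is provisional, so verify each plant by RT-qPCR at three months and again after three months of greenhouse growth.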